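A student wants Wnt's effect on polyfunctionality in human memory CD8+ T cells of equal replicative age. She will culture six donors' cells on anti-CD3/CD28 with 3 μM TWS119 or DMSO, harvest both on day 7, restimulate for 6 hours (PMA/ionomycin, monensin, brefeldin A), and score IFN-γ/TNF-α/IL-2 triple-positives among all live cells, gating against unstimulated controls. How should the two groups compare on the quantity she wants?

I first need to know whether seven days in culture gives both groups the same replicative age. Memory CD8+ cells on anti-CD3/CD28 can divide roughly four to seven times in that period. TWS119 inhibits GSK-3β and, at this concentration, restrains T cell proliferation and effector differentiation, so treated cells could easily finish a few divisions behind.

Would that gap matter? Repeated division accompanies effector differentiation and declining IL-2 production, and IL-2 is usually the limiting cytokine in a triple-positive gate. As an illustration, suppose 40% of early-generation cells and 15% of late-generation cells are triple-positive, regardless of treatment. A treated culture with 80% early cells would score 35%, while a control with 20% early cells would score 20%. That is a large apparent benefit with no change at any given division number. Unstimulated controls cannot reveal it, and pooling all live cells discards the information needed to correct it.

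I expect a higher overall triple-positive percentage with TWS119, but that does not tell her how cells of equal replicative age compare. The matched advantage is probably smaller and could be absent, which only a direct test can settle. She should label the cells with CellTrace Violet before culture and compare triple-positive frequencies within the same division peaks for each donor, adding an earlier harvest if the generations barely overlap. An advantage that persists would support a division-independent effect of TWS119, which she could then check with a Wnt ligand.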